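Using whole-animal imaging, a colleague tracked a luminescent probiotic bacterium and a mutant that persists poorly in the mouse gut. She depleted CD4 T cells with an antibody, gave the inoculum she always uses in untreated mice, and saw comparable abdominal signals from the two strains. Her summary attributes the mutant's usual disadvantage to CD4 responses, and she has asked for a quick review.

The conclusion is premature. Depleted mice may be permissive enough for a poor colonizer to catch up at that inoculum, even if its handicap has nothing to do with T cells. She can check by imaging both strains in depleted mice at the original dose and at least one tenfold lower, keeping parent colonization reliable and its signal well above background. A reproducible gap would show that the defect survives depletion. Until then, she should report only that imaging detected no difference at the one dose tested.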